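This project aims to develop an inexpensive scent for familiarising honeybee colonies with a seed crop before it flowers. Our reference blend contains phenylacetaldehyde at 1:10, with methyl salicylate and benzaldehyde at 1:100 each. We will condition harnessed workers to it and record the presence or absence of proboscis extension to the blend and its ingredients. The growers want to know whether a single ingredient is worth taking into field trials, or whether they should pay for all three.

**Primary endpoint.** The recommendation will rest on responses to each ingredient at 1:1000, tenfold below the lowest training concentration. At 1:10 or 1:100, a barely learnt ingredient may elicit extension as often as the blend. Relying on those levels could make the ingredients seem interchangeable and lead us to choose on price alone.

**Preliminary checks.** All ingredients will be prepared at 1:1000, 1:100 and 1:10. Independent bees must learn and discriminate each at the lowest level. Since the tenfold margin has little validation beyond a few monoterpenes, we will pilot our solvent and delivery system. We will dilute further if all ingredients match the blend, or use an intermediate level if responding collapses, then fix the endpoint before collecting the main data.

**Groups.** Three blends will each have a different dominant ingredient, and a fourth will have equal ratios, to distinguish concentration from identity. At least 30 bees per blend will receive three rewarded trials at ten-minute intervals and one the next morning.

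**Testing and exclusions.** Unrewarded presentations will ascend in concentration, with ingredient order randomised at each level. Intervening blend trials will carry a 0.5–1 second reward to limit extinction without satiation. Bees that cease responding to the blend will be excluded and their number reported. Because training accumulates during testing, trends across dilutions will not be attributed to concentration alone.

**Statistics.** Within each group, Cochran's Q will precede nine McNemar comparisons with the blend, each at 0.0056. We will give all proportions with confidence intervals and will not treat nonsignificance as equivalence.

**Decision.** An ingredient will be shortlisted if it stays close to the reference blend at the primary dilution while the others decline. If none stands out, all three will be retained. The ranking is specific to this blend, so the field trial must still establish whether the shortlisted scent increases crop visits.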